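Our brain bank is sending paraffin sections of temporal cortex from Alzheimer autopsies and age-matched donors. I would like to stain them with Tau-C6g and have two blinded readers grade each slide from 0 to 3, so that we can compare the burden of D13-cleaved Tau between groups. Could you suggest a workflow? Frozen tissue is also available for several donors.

Some Tau-C6g staining in Alzheimer sections persists after preadsorption, and the antibody also stains wild-type mouse brain, whose Tau is reported to have no such epitope. Part of your signal may be real, but even blinded readers cannot tell which part.

Begin with a pilot containing a few cases, wild-type mouse brain and a positive control. Give each an adjacent slide without primary antibody, and clear up any colour on those first. The mouse brain must then be blank with Tau-C6g. If it is, compare antibody preadsorbed with Caspase-6-digested recombinant Tau against antibody preadsorbed with undigested Tau. The first must remove the human staining and the second must spare it. Look hardest at this step, because residual staining is a failure.

You can also try 20 µg of frozen-tissue lysate on a denaturing blot beside the recombinant digest. Absence of a band tells you little: even human brain Tau deliberately digested with Caspase-6 appears not to gain one.

Grade the cohort only after a clean pilot. If the pilot fails and the blot is negative, record cleavage as undetermined and compare the groups with a different assay.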